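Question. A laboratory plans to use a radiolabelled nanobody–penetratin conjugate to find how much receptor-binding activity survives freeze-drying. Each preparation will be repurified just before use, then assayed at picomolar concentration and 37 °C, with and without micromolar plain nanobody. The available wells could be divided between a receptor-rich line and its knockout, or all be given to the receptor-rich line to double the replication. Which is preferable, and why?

Model answer. Label released during drying is the obvious concern, but repurification removes it.

More important is that activity will be inferred from the effect of one blocking agent, on a signal with two sources. An agent that acts on both makes its supposed target look responsible for everything. DNA replication offers an example: when the nuclease inhibitor mirin restores reversed replication forks, they are assumed to have been saved from degradation. Yet mirin also affects a competing pathway, and may cause more such forks to form.

Here the two sources are the receptor and peptide-assisted attachment to the cell surface. If competition reduces both, a preparation that has lost much of its receptor recognition could still show respectable blockable binding. Extra replicates would only make that misleading figure more precise.

The wells should therefore be divided. Plain nanobody can lower a penetratin conjugate's binding to nominally receptor-negative cells, probably because the nanobody itself makes nonspecific contacts. Blockable binding is thus neither necessarily specific nor a guaranteed minimum.

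For both fresh and dried material, measure total and blocked binding on both lines, with matched cell amounts, concentrations and timing. Express counts as a percentage of added activity. Subtract the knockout's drop from the receptor-rich line's drop, and propagate all four errors. Compare the preparations on these corrected values, treating them as estimates because the correction has not been validated.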